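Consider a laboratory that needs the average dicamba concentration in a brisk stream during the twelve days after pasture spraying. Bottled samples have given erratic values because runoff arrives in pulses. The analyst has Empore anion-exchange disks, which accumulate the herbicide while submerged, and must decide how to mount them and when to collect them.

Most people would first expose the disks uncovered to maximise uptake. However, in fast water they can start breaking down after roughly a week, becoming difficult to handle or extract. This timing is not well established, so test spares locally. Restrict uncovered disks to detection over one to four days. For longer periods, add a 0.2 µm polyethersulfone membrane and calibrate the complete sampler. Even then, uptake can be halfway to equilibrium in six days, so use consecutive deployments unless calibration shows that it stays linear for twelve.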